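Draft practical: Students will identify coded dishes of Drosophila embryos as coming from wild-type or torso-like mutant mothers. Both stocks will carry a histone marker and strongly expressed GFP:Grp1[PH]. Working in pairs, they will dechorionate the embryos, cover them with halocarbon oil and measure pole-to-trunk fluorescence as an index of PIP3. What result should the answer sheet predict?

Comments: The exercise treats a probe's position as proof that a pathway is active. Yet a plentiful probe can remain localised after signalling stops, possibly by binding substitute targets.

This sensor does remain enriched at the poles without Torso-like, and appears to spread without Torso. Expect bright poles in both dishes, leading students to call mutants wild type. Loss of Torso shows in individual buds at cycle 10 metaphase, but can be missed 150 seconds earlier. Revise accordingly:

1. Glue embryos posterior end down and collect 20 µm stacks at 60× every 30 seconds.
2. Align on cycle 10 metaphase, retaining the previous 300 seconds.
3. Calculate each bud's membrane-to-cytoplasm ratio and plot embryo averages over time.
4. Pilot the torso-like stock to check for a metaphase decrease before writing the answer sheet.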